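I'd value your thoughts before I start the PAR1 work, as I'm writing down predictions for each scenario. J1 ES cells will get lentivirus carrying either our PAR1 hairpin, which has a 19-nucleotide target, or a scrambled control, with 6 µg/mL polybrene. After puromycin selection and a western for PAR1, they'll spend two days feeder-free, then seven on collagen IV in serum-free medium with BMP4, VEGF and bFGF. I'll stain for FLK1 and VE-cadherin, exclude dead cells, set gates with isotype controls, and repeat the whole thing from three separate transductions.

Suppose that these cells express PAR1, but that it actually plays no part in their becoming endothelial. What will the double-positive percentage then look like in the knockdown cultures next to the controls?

If PAR1 plays no part, removing it does nothing to differentiation, so we need to ask what else separates the two arms. Both get virus, polybrene, puromycin, a hairpin and the same growth factors.

We can first check whether a method worked out largely in somatic cell lines carries over to ES cells. It needs working RNAi machinery, tolerance of hairpin expression and a vector that stays on. Mouse ES cells have the machinery, and their interferon response is weak, which helps us. They do need microRNAs to differentiate, so heavy hairpin expression could compete with those, but at similar viral doses the scrambled arm carries a similar burden. They can also silence lentiviral vectors, and our western comes nine days before the readout. Under our assumption, though, PAR1 coming back wouldn't move the percentage.

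The thing the scramble cannot match is the hairpin's own sequence. A 19-nucleotide target is standard and can be unique, but its seed can still partly repress other transcripts, and that would recur in all three transductions. To change our prediction, it would have to hit something that limits endothelial differentiation or survival, hard enough to show above the usual variation between cultures driven by BMP4, VEGF and bFGF. Some hairpins do that, but most seed effects are modest, and nothing here points to this one being troublesome.

So we write down that the FLK1/VE-cadherin double-positive percentage will be about the same in knockdown and scrambled cultures, with no consistent direction across transductions, despite clearly reduced PAR1 on the western. If we see that, checking that knockdown persists at harvest will make the negative result convincing. If we instead see a reproducible difference, we would want a second hairpin or a hairpin-resistant rescue before attributing it to PAR1.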